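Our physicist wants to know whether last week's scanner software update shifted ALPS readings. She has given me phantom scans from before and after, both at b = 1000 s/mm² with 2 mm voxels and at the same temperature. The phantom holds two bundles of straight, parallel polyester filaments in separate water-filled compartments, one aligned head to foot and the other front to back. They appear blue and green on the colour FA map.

In a brain, I would distrust clean colours, because hidden left–right fibres can add to Dxx and push the index up. There I would avoid voxels with λ2/λ3 above about 1.8. That problem needs a second fibre population within the voxel, however, and each compartment here contains one parallel bundle, with nothing running left to right.

Ordinary colour-guided placement is therefore right. I will centre matching regions in each bundle, away from the walls, calculate (Dxx,blue + Dxx,green) / (Dyy,blue + Dzz,green), and compare the two sessions.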